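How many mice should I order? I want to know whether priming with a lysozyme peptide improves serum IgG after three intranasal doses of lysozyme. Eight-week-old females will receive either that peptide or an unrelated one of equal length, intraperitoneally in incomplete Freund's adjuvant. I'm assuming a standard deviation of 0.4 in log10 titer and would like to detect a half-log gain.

The total depends on the number of groups, and at present your only reference group receives a treatment of its own. Whenever that is so, the measured difference contains the effects of both treatments. More replicates sharpen the difference without telling you whose effect it is.

Call the mean log titers T for the lysozyme peptide, C for the unrelated peptide and A for adjuvant alone. You would measure T − C, which equals (T − A) + (A − C). If the unrelated peptide pulls C down, you could report a convincing gain while T − A is zero.

An unrelated peptide can in fact lower IgG to a later protein immunization by about threefold, the very size you're seeking. It can do so without resembling the antigen or provoking any detectable response after priming alone. The evidence is narrow and doesn't say how often this happens, so you can't simply correct for it.

Order for a concurrent adjuvant-only group too, plus a buffer group to show what the adjuvant does. For 80% power, 16s²/d² gives 16 × 0.16/0.25, or eleven per group after rounding up. Allow about fifteen for multiple comparisons, making sixty mice. Give them all identical lysozyme doses, analyze log10 titers by ANOVA with Tukey intervals, and claim enhancement only if T exceeds both A and C.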